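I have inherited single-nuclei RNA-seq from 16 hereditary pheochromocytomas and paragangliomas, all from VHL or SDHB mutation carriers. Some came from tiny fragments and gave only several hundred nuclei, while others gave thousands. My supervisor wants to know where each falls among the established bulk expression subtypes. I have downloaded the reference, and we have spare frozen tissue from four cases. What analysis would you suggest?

Start by deciding which nuclei are neoplastic, because only those should enter your main profile. Use lineage markers together with inferred copy-number changes, and set aside endothelial, other stromal, immune, sustentacular and adjacent normal nuclei. Sum the remaining raw counts for each tumor.

Including everything is tempting, since these tumors are often vascular and the reference contains vessels. However, a fragment's recovered nuclei can misrepresent bulk RNA, letting normal cells determine its neighbors. Vascular subtypes can still be recognized from their neoplastic cells.

Next, match the reference's log-scale distribution by quantile normalization. Subtract each gene's average departure from the reference expectation for each tumor's genotype. Center the clustering genes as the reference did, project onto its fixed map, and assign nearby labels. Where few neoplastic nuclei remain, resample them and leave the tumor unassigned if its label keeps changing.

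Findings from other groups are mixed, so bulk-sequence your four spare pieces and compare them with both neoplastic-only and all-nuclei profiles. Genotype agreement is not independent confirmation, because genotype informed the correction.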